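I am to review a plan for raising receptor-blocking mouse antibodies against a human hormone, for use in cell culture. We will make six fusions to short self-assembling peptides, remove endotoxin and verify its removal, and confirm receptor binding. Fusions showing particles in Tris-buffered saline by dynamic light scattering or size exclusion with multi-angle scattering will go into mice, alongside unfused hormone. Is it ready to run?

Endotoxin inflating the responses is the obvious worry, but verified removal covers that.

What bothers me is the pass-or-fail step ahead of any measurement of what we want. A standard set by strong, tidy examples selectively removes the weak or odd ones. I remember that proton currents in small, fragile tumour-derived immune cells are so slight that ordinary recording standards would probably discard many real ones.

Our standard is visible assembly. I could end up writing off a useful peptide, or all six, without immunizing a mouse.

So it isn't ready. A fusion can look monomeric by both methods and still be a much better immunogen, possibly because it associates in tissue. I can't assume that for this hormone, but I can't exclude it by sizing either. I'll delete the particle requirement and keep the monomeric fractions. I'll extend the binding check to fifteen minutes of dissociation, repeated about six times against unfused hormone, taking slower release only as encouragement. Apparent monomers will go into mice at matched dose and adjuvant, and serum blocking activity will decide.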